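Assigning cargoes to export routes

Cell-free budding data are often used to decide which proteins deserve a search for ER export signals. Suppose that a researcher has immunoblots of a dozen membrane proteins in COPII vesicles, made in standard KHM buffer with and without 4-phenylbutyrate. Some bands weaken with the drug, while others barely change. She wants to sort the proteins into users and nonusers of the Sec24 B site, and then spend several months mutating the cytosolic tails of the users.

These blots cannot safely identify nonusers. KHM's acetate binds the B-site arginines that recognize export-signal and drug carboxylates, so it may depress baseline capture and make a true user look insensitive. Before sorting, repeat the assay in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Use chloride for the final membrane wash and coat stocks, and balance the drug's sodium with NaCl. Classify from yield-corrected packaging, with a B-site mutant for confirmation. The size of acetate's effect is unknown, but testing both salts at equal ionic strength, with and without drug, will reveal it.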